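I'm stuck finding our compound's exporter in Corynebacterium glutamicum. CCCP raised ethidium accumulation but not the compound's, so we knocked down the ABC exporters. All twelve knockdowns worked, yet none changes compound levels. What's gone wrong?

The likely misstep was narrowing to ABC exporters. A CCCP dose that raises ethidium can leave another compound unchanged even when a proton-driven pump limits its accumulation. How often is unknown, so put the MmpL and MFS families back on your list, but remember that you don't yet have evidence of export. I'd also consider these explanations.

1. Entry is limiting. The mycolate layer is a substantial barrier, so test whether growth with subinhibitory ethambutol raises accumulation.
2. You're mostly measuring bound compound, which hides changes inside. If time zero, ice-cold or cell-free samples approach your usual signal, lower the dose, spin through silicone oil and extract in fresh tubes.
3. The compound is metabolised. Check recovery of parent from cells plus medium, and look for products if it falls.
4. Export is masked by redundant pumps or residual protein. Deletions or overexpression would reveal more than single knockdowns.

Before making more strains, run a wild-type time course at 0, 2, 10 and 30 minutes with those controls. Alongside it, load energy-depleted cells, resuspend in compound-free buffer with or without 0.5% glucose, and sample pellet and supernatant, using ethidium as the positive control. Faster release with glucose supports export, while no difference despite good loading makes limited uptake likelier.

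Choose candidates across families using RNA-seq after brief exposure or, if the compound is toxic, sequencing resistant mutants. Compare each knockdown's effect in live and paraformaldehyde-fixed cells, since fixation stops pumping but preserves gross envelope defects (validate this with ethidium). A rise only in live cells suggests efflux, provided uptake and breakdown don't depend on metabolism. Then check that complementing with active, but not inactive, protein reverses it.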